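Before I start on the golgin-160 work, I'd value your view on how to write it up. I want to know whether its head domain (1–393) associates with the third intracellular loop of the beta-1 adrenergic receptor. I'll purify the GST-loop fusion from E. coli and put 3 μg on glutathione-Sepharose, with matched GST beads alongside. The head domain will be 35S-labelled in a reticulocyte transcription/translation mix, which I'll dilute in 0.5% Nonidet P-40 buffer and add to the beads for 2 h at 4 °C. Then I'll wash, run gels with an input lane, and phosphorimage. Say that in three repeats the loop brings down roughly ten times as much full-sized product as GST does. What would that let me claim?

Following your labelled protein from the translation mix, some will be truncated, some may aggregate, and some will stick to Sepharose or GST. Counting only the full-sized band deals with truncation, and matched GST beads measure general stickiness. Aggregates would have to favour the loop beads about tenfold to explain your result, which is unlikely in detergent. Material lost in the washes lowers recovery without creating enrichment.

Unlabelled reticulocyte proteins also travel with the head domain, and one could bridge it to the loop without appearing on the phosphorimage. Your product is a trace component of the lysate, so this is possible, although a bridge would have to hold both partners through dilution and washing. Direct contact is the simpler explanation. More importantly, even a bridge accounting for the whole signal would still be an association, which is what you are asking about.

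You could therefore write: "In vitro translated golgin-160 (1–393) associated with the third intracellular loop of the beta-1 adrenergic receptor, with approximately tenfold greater recovery than with GST alone." Give the percentage of input recovered too. Reserve "binds directly" for an experiment with both proteins purified, and treat association with the intact receptor in cells as a separate question.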